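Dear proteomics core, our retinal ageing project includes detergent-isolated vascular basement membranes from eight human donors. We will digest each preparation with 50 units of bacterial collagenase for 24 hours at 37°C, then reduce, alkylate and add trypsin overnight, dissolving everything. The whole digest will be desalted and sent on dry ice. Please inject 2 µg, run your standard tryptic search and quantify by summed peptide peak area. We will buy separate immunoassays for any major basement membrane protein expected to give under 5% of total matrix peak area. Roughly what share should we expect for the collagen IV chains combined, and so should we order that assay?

We can start with the material itself. Collagen IV is the main structural network of vascular basement membrane, and in adult human preparations we might expect it to make up roughly half the protein, perhaps more with age. Peak area will only reflect that if its peptides survive preparation and match our search.

Much of it will not. Bacterial collagenase cuts repeatedly within the Gly-X-Y helix, producing tiny fragments that wash through desalting or lack tryptic ends. Hydroxylation and glycosylation hide further sequences from a standard search. Laminins, nidogens and perlecan largely escape this loss. We could therefore argue that the most abundant protein will almost disappear from the results, even though everything dissolved.

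That argument has to account for the C-terminal NC1 domains, however. They resist collagenase and comprise about 230 of each chain's roughly 1,700 residues. Because you are sending the whole digest, they remain in the sample whether or not collagenase releases them into solution. Reduction and alkylation open their disulfide-bonded structure, allowing trypsin to produce ordinary, searchable peptides. Their crosslinks affect only a few of those peptides.

If we begin with 50 parts collagen IV and retain only that seventh, we have about seven parts against 50 parts of other matrix, or 12%. Starting from 70% gives about 25%. Falling below 5% would require collagen IV to be only about a quarter of the starting protein, or unusually poor NC1 recovery. The competing proteins also lose signal through glycosylation and crosslinking, which works in our favour. Collagenase peptides will occupy some of the injection, but they do not enter a matrix-only denominator.

We should expect the collagen IV chains together to give roughly 20% of matrix peak area, plausibly 10–40%, mostly from NC1 peptides. That will understate their share by mass, but we are fairly confident it will clear your 5% threshold. Send the digests as planned and do not order the collagen IV immunoassay.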